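Measurements on cast gels are used to forecast the stiffness of printed ones. Yet gelatin-based ink printed into a particle bath can be over ten times softer, probably because trapped particles melt and leave pores. Forecasts stay too close to the class that supplied them, so prints must be measured directly.

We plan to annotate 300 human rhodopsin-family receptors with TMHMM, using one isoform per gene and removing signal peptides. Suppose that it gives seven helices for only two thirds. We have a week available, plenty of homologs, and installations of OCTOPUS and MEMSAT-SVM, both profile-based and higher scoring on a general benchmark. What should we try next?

Moving up the benchmark ranking would again let one class speak for another.

- The castings match the nonredundant benchmark.
- The prints match our closely related receptors.
- Overestimated stiffness matches overestimated accuracy, probably because one weakness recurs among relatives.

The apparent upgrade could lose more receptors, since both alternatives can fall to about half correct on human GPCRs. As with printed gels, we need a direct measurement. Labs disagree even about whether HMMTOP leads or trails TMHMM, for unknown reasons.

General rank and profile use cannot identify the best tool for a family. Score several algorithms on your own well-characterized receptors. Then use curated counts, or build a consensus that weights predictors by accuracy, between 0 and 1, and experimental topology by about 20. Check it on known receptors withheld from that evidence, and inspect the remaining counts other than seven.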